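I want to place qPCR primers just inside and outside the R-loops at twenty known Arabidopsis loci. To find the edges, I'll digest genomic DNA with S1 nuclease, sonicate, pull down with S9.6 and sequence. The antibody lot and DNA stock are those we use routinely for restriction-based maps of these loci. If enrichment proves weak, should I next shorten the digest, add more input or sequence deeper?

People usually blame a poor pulldown on the antibody or the DNA, but both already serve for your restriction maps.

What is new is a treatment meant to pare away the surroundings of the very thing you will capture. If such a treatment also harms the target, two things can follow together: less comes down, and what does come down has the wrong ends. Only the low yield is obvious, so it is easy to compensate for that and keep the positional error.

S1 produces both symptoms in this method. Injury to the RNA–DNA hybrid is a reasonable explanation, though an unconfirmed one. More input or more reads might give you convincing peaks with misplaced edges, and a primer pair labelled "outside" could really lie inside, or the reverse. Nor would I count on a shorter incubation, as S1 can miss a junction even at ten minutes.

Change the enzyme, preferably before the first run. Mung bean nuclease strips off the displaced strand and cleaves where hybrid meets duplex, and the hybrid largely survives. Give the DNA 5 U in 100 µl overnight at 37 °C, purify with phenol-chloroform and shear to about 250 bp before the pulldown. The dose is for TaKaRa enzyme, so titrate around it if you change supplier or DNA load. Check that your twenty loci appear on the same strands as in your restriction maps, then position the primers on either side of the read-start pileups.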